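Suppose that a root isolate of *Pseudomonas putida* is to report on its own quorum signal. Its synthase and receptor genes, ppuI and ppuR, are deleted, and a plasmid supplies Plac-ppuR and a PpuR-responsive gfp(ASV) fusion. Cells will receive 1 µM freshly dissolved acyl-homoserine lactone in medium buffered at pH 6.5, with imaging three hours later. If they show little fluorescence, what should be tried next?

Alkaline breakdown of the signal is the customary suspect, but fresh stock and mildly acidic medium make it unlikely.

More telling is that a native function has been handed over to a control element from another organism. A promoter's strength depends on the cell reading it, so a replacement gene can be present and still contribute too little to matter.

In *P. aeruginosa*, a Plac-lasR cassette can provide no detectable receptor activity, probably for this reason. If Plac-ppuR behaves likewise, a sound reporter fusion might be discarded as dead. This is only a suspicion in *P. putida*, since findings vary among laboratories and lac promoters do work in other *Pseudomonas* constructs.

The next step is therefore to move the plasmid into a host lacking only the synthase, the equivalent of the ΔlasI host recommended for *P. aeruginosa*. Compare both hosts with solvent and 1 µM signal for about six hours. A response confined to the receptor-intact host implicates the cassette. Keep that host, or express ppuR from a locally validated promoter and retest.

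Then examine time and dose. GFP(ASV) can have a six-hour half-life in *P. aeruginosa*, delaying both plateau and reset, so measure its decay here in nutrient-free, signal-free buffer. Finally, try log-spaced doses from 1 nM to at least 10 µM, establish that the response levels off, and sample closely around the midpoint.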